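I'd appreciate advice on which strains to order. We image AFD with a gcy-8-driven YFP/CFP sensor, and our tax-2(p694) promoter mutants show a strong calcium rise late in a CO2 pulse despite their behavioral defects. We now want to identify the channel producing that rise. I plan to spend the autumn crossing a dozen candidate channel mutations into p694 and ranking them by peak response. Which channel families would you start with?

Order tax-2(ot25) first. Your screen assumes that the rise occurs without TAX-2, but this true null lacks it, even though p694 enhances it. You could spend months seeking a replacement for a channel that is still required.

1. Cross your sensor into ot25 and sequence both alleles. Genotype the faint offspring, because the null lowers gcy-8 expression.
2. Image both mutants, about 10–20 worms apiece on several days. Give the null longer exposures and each mutant its own matched wild-type controls.
3. Drop peak ranking, which normally measures the removal spike. Score the rise as (Rf − R0)/R0, taking Rf as YFP/CFP over the final 30 s of CO2 and R0 over the 30 s before onset. Score the early dip and the spike in their own windows.
4. Make sure a wild-type rise would be detectable at the null's brightness.

Neither allele removes the whole response, so aim your screen at whatever survives in ot25. The reason p694 behaves differently remains unsettled. AFD-specific rescue, using a promoter that stays active in the null, would help you investigate.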